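How can a cell lose something useful and show no sign of it? Stressed prostate cancer cells gather RNA and protein into granules. With an androgen blocker present and mild stress, knocking down the androgen receptor delays this. Under the customary heavy stress the delay vanishes, probably because the receptor's help is overridden. A sufficiently compelling stimulus can get the same answer from weakened and healthy systems.

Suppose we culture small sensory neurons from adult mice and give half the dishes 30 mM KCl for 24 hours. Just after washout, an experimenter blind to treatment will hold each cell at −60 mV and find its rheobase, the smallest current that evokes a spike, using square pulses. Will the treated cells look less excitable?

The pulse's sudden edge is our heavy stress, and a single spike is our granule. That edge probably outruns sodium channel inactivation, letting a diminished current do the job. The groups may well look alike, and we would overlook a real loss of excitability.

Here, though, we can't just lower the dose, since rheobase is already the smallest step that works. We must slow the stimulus, giving inactivation time to act. Ramp rheobase does rise after this treatment.

Give every cell both steps and 1 s ramps, increasing the ramp peak in 10 pA increments to a limit of 1 nA. A cell that spikes to steps but never to ramps is a result: count it as a nonresponder, censored at that limit. Then carry the steps on to four times rheobase and count spikes, because the difference may emerge only at the highest multiples.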